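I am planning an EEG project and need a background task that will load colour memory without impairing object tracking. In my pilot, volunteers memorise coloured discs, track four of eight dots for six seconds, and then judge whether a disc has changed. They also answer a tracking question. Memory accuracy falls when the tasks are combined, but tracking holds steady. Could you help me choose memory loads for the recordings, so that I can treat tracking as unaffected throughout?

Rerun the pilot with both tasks starting and ending together before you choose any loads. Your colours must outlast the whole tracking episode, so volunteers can protect tracking and let memory absorb the loss. Calibrating difficulty or asking about tracking first does not reliably cure this.

Present the colours and the rings marking targets together for about 1.2 seconds. Remove the rings, whiten the discs and run the motion. When it stops, show the ringed test dot and the recoloured discs simultaneously. Only then reveal which one question, chosen at random, needs an answer.

Calibrate each volunteer to about 70% on each task alone, using identical displays throughout. Collect roughly 250 responses per task in both single and dual conditions. Compute each cost as logit(single accuracy) minus logit(dual accuracy), where logit(p) = ln[p/(1−p)].

If tracking now suffers, your EEG design must allow for that. Support for this procedure comes from few observers, so inspect each volunteer's costs. Remember too that any competition could arise during encoding rather than storage.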